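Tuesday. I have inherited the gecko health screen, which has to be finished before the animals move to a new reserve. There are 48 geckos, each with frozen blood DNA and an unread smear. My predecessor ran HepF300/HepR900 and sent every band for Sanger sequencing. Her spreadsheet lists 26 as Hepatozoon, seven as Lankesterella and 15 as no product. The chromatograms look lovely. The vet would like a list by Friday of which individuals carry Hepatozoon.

It is tempting to send 26 names, but what do those seven Lankesterella reads say about Hepatozoon? They leave it open. These primers prefer eimeriorinids when both groups are present, despite being designed for Hepatozoon, and the favored product can take over the whole trace. A doubly infected gecko could give just as lovely a chromatogram.

I will relabel the seven as "Lankesterella present, Hepatozoon undetermined" and read their slides today. Gamonts would establish hemogregarine infection. An empty slide would settle nothing, since I could easily miss a light infection.

Tomorrow I will put those extracts through the hemogregarine-specific HEMO PCR, with controls, and sequence any bands. Every verified positive joins the vet's list, and only a negative molecular retest earns "not detected". Anything unfinished on Friday goes out marked unresolved. The 15 without product could have light infections too, so I will ask about qPCR for the whole group.

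The evidence for this primer preference is slim, and I don't know its strength in gecko parasites. Amplifying known mixtures would let me check.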